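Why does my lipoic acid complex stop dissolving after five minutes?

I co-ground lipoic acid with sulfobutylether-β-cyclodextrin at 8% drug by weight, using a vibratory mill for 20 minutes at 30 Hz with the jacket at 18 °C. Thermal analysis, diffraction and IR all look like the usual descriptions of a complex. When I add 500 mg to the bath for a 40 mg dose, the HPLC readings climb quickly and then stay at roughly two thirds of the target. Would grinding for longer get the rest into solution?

Measure the intact lipoic acid in your dry powder before changing anything. Take several portions of a fresh batch, sonicate them in 50:50 methanol and water, filter, and inject with the detector at 215 nm. Include the same ingredients unground so that you know the extraction is complete.

Your curve assumes that 40 mg went into the bath, and you may already be dissolving all there is. Lipoic acid is fragile and melts easily, and a third or more can disappear during a short, cooled grind. Hot spots and shear where the balls strike are the likely reason, so grinding longer could make matters worse. A missing melt, weak reflections and a displaced carbonyl band can all appear in depleted material.

From the assay, calculate these values:

Loading = intact drug mass / powder mass

Recovery = loading / 0.08, corrected for water gained or lost

Powder per vessel = 40 mg / loading

If recovery comes out low, extend the sonication and analyze a rinse of the jar and balls, since the drug can cling to surfaces. A recovery that stays near two thirds would explain your plateau. Don't borrow my rough estimate as a correction, because it rests on little evidence and your carrier may behave differently.

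With a deficit that big, I would switch processes. A heavier sample also delivers more carrier and whatever the drug may have turned into. Dissolve the cyclodextrin and then the drug in water at 40 °C, using 50 mL for each gram of combined solids. Try both freeze-drying and spray-drying (120 °C inlet, 54 °C outlet), and compare their recoveries. Spray-drying can be gentle despite the hot air, probably because evaporation cools the droplets and exposure lasts only seconds. If you only have a mill, turn it down and sample at intervals to see whether the crystals vanish before the content drops.

Finally, repeat the dissolution and assay any leftover solid. Together, the dissolved and undissolved amounts should equal the dose you measured.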